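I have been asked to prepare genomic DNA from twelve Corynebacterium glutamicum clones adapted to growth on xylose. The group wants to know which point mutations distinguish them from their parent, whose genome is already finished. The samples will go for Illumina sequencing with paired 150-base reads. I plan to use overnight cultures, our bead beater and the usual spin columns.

My first thought is whether the beads will cost me anything. They break DNA as well as cells, sometimes to less than about 10 kb, and that matters when an assembly depends on long reads. If this were a PacBio job, I would consider Zymolyase in SDS, Triton X-100, Tween-80 and DTT, warmed at 50°C and then 37°C and followed by phenol-chloroform extraction. Odd as a yeast enzyme seems for cells without its target glucan, that combination gives single-scaffold material from isolate BRC-JBEI 1.1.2.

But these reads are 150 bases long. Library preparation will cut everything to a few hundred bases, so a fragment of several kilobases is already much longer than I need. I am also mapping substitutions onto a finished reference, with no repeats to assemble across. Three and a half hours of incubation and an organic extraction would preserve length only for the facility to remove it.

What I need is enough clean DNA from each clone. I will bead-beat all twelve pellets, run the columns, measure the concentrations by fluorometry and send them off.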